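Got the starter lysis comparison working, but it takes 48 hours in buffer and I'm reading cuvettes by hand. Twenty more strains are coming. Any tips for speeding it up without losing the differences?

Move it into a 96-well plate and keep your current buffer and temperature, since that saves most of the labour without changing the biology. Use 200 µL per well at a starting OD600 of about 0.5 to 0.8 as read in the plate, with readings every 15 to 30 minutes and a brief shake before each. Twenty strains in triplicate fill the inner 60 wells, so split them over two plates to leave room for blanks and your known fast and slow lysers. Fill the outer wells with water and use a clear seal, checking that it doesn't fog.

Then see whether you need 48 hours at all. Plot your existing data as percentage of starting OD lost, and find the earliest time that gives the same ranking as the final reading. If that is 8 or 24 hours, stop there, or use the initial slope. Keep one full-length run for the new strains, because some may lag and then lyse quickly.

If it is still too slow, try one change at a time on a fast, a middling and a slow strain. I'd start with temperature, for example 37 °C instead of 30 °C for lactococci. Next try harvesting in mid to late log phase, if you currently use stationary cells. Triton X-100 at 0.05% often brings the assay down to a few hours, but it can erase differences that depend on holins or membrane stability, so try it last. Adopt a change only if the ranking holds.

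Without a plate reader, use capped glass tubes that fit your spectrophotometer, so you can just invert and read. Four readings, at 0, 6, 24 and 48 hours, are usually enough for a screen, and all the strains can run together.

Whichever format you use, match the growth phase at harvest and read time zero promptly, since lysis can begin during washing. Repeat from fresh cultures on three days, and confirm the strains you shortlist with your original method.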